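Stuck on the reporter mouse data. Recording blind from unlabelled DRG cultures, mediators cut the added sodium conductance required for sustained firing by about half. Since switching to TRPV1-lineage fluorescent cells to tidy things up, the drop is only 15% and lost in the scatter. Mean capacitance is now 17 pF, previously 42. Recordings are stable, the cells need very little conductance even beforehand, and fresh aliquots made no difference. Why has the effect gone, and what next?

Most likely the effect shrank because you changed cell population. Going from 42 to 17 pF means going from roughly 36 to 23 µm in diameter. The TRPV1 lineage is dominated by small nociceptors, many of which already fire repetitively or nearly so, leaving mediators little threshold to remove. Your blind recordings probably favoured larger neurons that start well short of that point and so have much further to fall.

The quickest test is to patch by size in the reporter cultures, interleaving 35–50 pF cells, labelled or not, with small fluorescent ones. Keep the holding potential the same, test at each condition's own rheobase and express conductance in nS/pF. Compare absolute falls, since percentages are noisy when baselines are tiny, and keep cells whose threshold drops to zero. Before that, plot your existing effects against capacitance and see whether the smallest blind cells also responded weakly.

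If the large cells still drop by half, you have your explanation. If they don't, suspect the mouse background or a culture change, and compare with your original animals side by side. Mixed subtypes could add scatter too, because lineage labelling includes neurons that no longer express TRPV1. A 1 µM capsaicin application at the end will identify those that still do.

To pursue the original effect, I'd return to larger cells with a preset capacitance window, chosen from your own data because size cutoffs vary with species. If you need the nociceptors, use finer conductance increments and many more cells, or make rheobase or spike count the main readout, since they may sensitise well on those measures.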